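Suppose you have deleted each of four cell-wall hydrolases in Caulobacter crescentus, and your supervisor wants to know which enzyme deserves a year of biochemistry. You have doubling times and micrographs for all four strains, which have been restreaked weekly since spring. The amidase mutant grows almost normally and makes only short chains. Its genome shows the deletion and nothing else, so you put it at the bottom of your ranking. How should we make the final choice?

Rank the enzymes using freshly isolated mutants, rebuilding them if necessary. An amidase mutant can shed much of its growth and chaining defect in about five passages while sequencing finds no suppressor, so your bottom candidate might belong on top. The evidence comes from one species, which is why you check yours. Freeze several independent isolates immediately, including tiny colonies. Passage them and the parent as often as your working strains, at least five times. Then compare early and late stocks side by side for growth and chain lengths, watching the longest chains. If they differ, rank by the earliest.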